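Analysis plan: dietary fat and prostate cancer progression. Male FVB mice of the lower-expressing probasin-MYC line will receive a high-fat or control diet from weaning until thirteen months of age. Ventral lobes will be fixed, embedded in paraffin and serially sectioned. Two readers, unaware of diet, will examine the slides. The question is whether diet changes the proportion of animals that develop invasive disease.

The primary endpoint will require both infiltration and complete basal cell loss. Absence of smooth muscle actin (SMA) will not suffice, because pre-invasive cribriform glands often lose nearly all their sheath while retaining basal cells. Counting them would inflate incidence.

Adjacent sections will receive H&E, SMA and keratin 5 stains, with benign glands serving as the basal staining control. Luminal keratins will not be used, since confined and invasive lesions both express them. Readers will locate SMA gaps, particularly around cribriform glands, and search those borders for flattened basal cells. Any absence will be confirmed at another level.

Each lesion will receive one of four grades:

1. Prostatic intraepithelial neoplasia (PIN) has atypical, polarized columnar cells, open lumens and a mostly intact basal layer.
2. Cribriform PIN has multilayered, unpolarized cells bridging the lumen, some basal cells and no stromal entry, regardless of SMA.
3. Apparent microinvasion has small buds or nests entering stroma through SMA gaps. Basal status will be recorded.
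4. Unequivocal carcinoma infiltrates stroma or fat and has no basal cells.

For each diet, we will report the fraction of mice with grade 4 lesions and, separately, the fraction with grade 3 lesions.

Prominent nucleoli will not be required, because microinvasive cells are less atypical than PIN. Neither Nkx3.1 loss nor increased MYC will be required, as both markers can move the opposite way. Lymphocytes will count only as supporting evidence.

Controls will be checked against the expected course of PIN by four weeks, occasional cribriform lesions from eight weeks and microinvasion near twelve months. Frequent carcinoma in animals removed much earlier will trigger a stain review.

These criteria are descriptive and lack established error rates or size cutoffs. Readers will therefore grade a pilot set without and then with keratin 5 to estimate overcalling, and counting rules will be frozen before cohort scoring.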